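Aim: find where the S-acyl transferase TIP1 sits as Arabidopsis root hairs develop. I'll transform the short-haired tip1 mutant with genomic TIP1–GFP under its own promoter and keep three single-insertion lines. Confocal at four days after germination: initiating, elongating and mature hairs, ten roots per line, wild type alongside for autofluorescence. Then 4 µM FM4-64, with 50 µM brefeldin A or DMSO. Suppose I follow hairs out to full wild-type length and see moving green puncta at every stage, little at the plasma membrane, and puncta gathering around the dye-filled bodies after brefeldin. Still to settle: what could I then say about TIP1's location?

Let's start with what the microscope detects, which is green emission, whether or not it comes from working TIP1. Could the tag have produced an inactive or misdirected protein? If so, we would expect the mutant's hairs to stay short, perhaps with fluorescence trapped in the endoplasmic reticulum. Instead, we are following hairs to full wild-type length in a tip1 background, so the fusion is doing the job. For the puncta to mislead us, a hidden or cleaved fraction would have to provide the rescue while most of the visible protein sat in the wrong place. With the native promoter and the same pattern across three lines, that is unlikely, and free GFP would give diffuse cytoplasmic and nuclear fluorescence.

What would we see with no fusion there at all? Our wild-type roots answer that, and any autofluorescence would have to mimic moving, brefeldin-responsive puncta to matter. FM4-64 bleed-through cannot explain them either, because they are present before we add dye and occupy different positions from it afterwards.

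Then we ask whether we could be confusing Golgi stacks with endosomes, since both appear as moving dots. In Arabidopsis roots, brefeldin draws trans-Golgi network and early endosome material into the FM4-64-filled core, while Golgi stacks gather around its edge. An early endosomal or recycling plasma membrane protein should therefore join the dye. Our puncta surround it, which is the Golgi pattern, provided they stay dispersed in DMSO.

We can say that functional TIP1–GFP resides mainly in mobile intracellular compartments, most likely Golgi stacks, in initiating, elongating and mature hairs, with little detectable at the plasma membrane. This leaves room for a minor pool elsewhere and does not show where each substrate is acylated. Colocalisation with a Golgi marker such as ST–mRFP, compared with a red VHA-a1 marker for the trans-Golgi network, would make the assignment firm.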